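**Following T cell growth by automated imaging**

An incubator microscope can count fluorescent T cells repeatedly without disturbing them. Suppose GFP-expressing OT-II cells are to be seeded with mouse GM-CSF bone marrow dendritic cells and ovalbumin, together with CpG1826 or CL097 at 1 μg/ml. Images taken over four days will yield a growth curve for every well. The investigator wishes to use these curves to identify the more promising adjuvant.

A flat curve in this experiment can belong to a good adjuvant. Both agonists suppress antigen-driven proliferation in such co-cultures, almost completely when the antigen is whole ovalbumin, whereas CpG promotes expansion in mice. The cells really do fail to multiply, so more frequent imaging cannot correct the result.

Lay out the plate in four blocks, each containing antigen alone and antigen with each agonist. One block receives solvent, one the nitric oxide synthase inhibitor L-NMMA at 40 μM, one the cyclooxygenase inhibitor indomethacin at 10 μM, and one both. Read curves against the control in their own block, which also grows better with inhibitors, and display all blocks together.

By day four, L-NMMA barely helps, indomethacin helps modestly, and the pair restores far more proliferation. A likely explanation is that nitric oxide and prostaglandin E2 can each suppress alone, although incomplete inhibition by L-NMMA would also fit.

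Restored growth is still an unreliable ranking. Immunise OT-II recipients with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, omitting inhibitors, and choose by day-eleven splenic OT-II counts.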